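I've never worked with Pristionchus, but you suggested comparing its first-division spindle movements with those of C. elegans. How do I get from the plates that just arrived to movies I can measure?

You can treat Pristionchus much like C. elegans: dissect young adults, mount the embryos on agarose and follow the spindle poles by DIC, with no labeling needed. I am assuming you have P. pacificus, which is a selfing hermaphrodite. Most other species need males too.

Today, move five to ten healthy worms onto each of several NGM plates seeded with OP50, and keep them at 20°C. Save the originals as a backup, since Pristionchus freezes less reliably. Allow about four days per generation and two well-fed generations before measuring, growing N2 alongside. Pick late fourth-stage larvae a day or so before filming.

The main difference is that the adults hold few eggs, so one-cell embryos are scarcer. Cut about ten at midbody in egg buffer, transfer the uncleaved embryos with a drawn capillary to a 2% agarose pad, add a coverslip gently and seal with petroleum jelly. Look for two pronuclei, visible as clear circles. Younger embryos are fragile, and if yours burst or stall, suspect pressure first and support the coverslip. Practice on N2 while the cultures expand.

Use a 60x or 100x objective and record two frames per second from pronuclear meeting until cleavage finishes. The centrosomes appear as smooth, granule-free discs, and you will need to follow them with the fine focus. Alternate species within sessions at the same measured temperature, because spindle speeds depend on it. Aim for 15 to 20 good movies each, and check that your first few embryos go on to hatch.

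In Fiji, confirm the pixel size and frame interval, rotate the posterior (the smaller daughter) to the right, and follow both poles with Manual Tracking. Extract spindle length, final position along the long axis, and the amplitude and period of transverse rocking. Express distances relative to embryo size and align time to nuclear envelope breakdown. Track one movie completely before collecting the rest, since that quickly reveals whether your contrast is good enough.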